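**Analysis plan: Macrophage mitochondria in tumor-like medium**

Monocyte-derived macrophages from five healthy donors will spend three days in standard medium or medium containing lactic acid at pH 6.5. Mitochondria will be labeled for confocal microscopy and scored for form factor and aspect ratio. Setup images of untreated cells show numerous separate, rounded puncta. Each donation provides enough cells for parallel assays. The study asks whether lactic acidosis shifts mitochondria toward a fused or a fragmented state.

Mitochondrial size by transmission electron microscopy will decide the direction of change. Form factor, perimeter²/(4π × area), cannot do so alone because rounded puncta start near its lower bound of 1. Both elongation and budding during fission can raise it, along with aspect ratio.

1. **Confirm the starting shape.** We will plot control scores for each donor. If they cluster near 1, any increase will initially mean only a loss of circularity.

2. **Review high-scoring objects.** A blinded observer will classify them in the raw images as tubules, buds, dumbbells or clusters. This is supporting evidence, since confocal resolution of roughly 200–250 nm can conceal necks and gaps.

3. **Measure size in parallel cultures.** Cells will be fixed for electron microscopy at the confocal time point, so that culture age cannot explain a disagreement. We will record maximum Feret diameter, the greatest distance between a profile's edges, starting with 150 mitochondria per condition divided evenly among donors. Because sectioning angles vary, we will compare complete distributions as well as paired donor means.

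4. **Apply a fixed decision rule.** Higher form factor with smaller profiles will support fragmentation. Higher form factor with longer profiles and continuous tubules will support elongation. Without a clear size shift, the direction will remain unresolved.

5. **Look for related changes.** We will assess membrane potential, autophagic flux, mitochondria within autophagic vacuoles and citrate synthase activity as a measure of mass. Depolarization, greater flux, engulfment and reduced mass would make fragmentation linked to mitophagy more plausible.

6. **Limit the claims.** Smaller profiles will be described as "consistent with fragmentation." The geometric ambiguity is certain, but direct evidence that budding drives higher scores in macrophages is thin. We would need to follow individual mitochondria in living cells to check that explanation or to report fission and fusion rates.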